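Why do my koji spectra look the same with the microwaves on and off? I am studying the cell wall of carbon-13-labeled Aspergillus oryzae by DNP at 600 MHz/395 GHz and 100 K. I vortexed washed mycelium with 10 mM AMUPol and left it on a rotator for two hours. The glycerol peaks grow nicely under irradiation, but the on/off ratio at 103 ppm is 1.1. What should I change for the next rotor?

Most people would try a longer soak, but intact mycelium can stay unenhanced regardless of mixing time. Your glycerol shows that the radical and microwaves work. The radical probably is not reaching the dense, partly hydrophobic wall, and it needs mechanical help.

Put about 5 mg of washed, moist mycelium in a small mortar with 50 µL of freshly made 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). **Grind them together thoroughly for 10–15 minutes.** A quick knead is no substitute. Load about 3 mg of the wet material into a 3.2 mm sapphire rotor and return to 100 K.

Repeat your on/off cross-polarization pair with identical settings, and judge the ratio and buildup time at 99–105 ppm. Around 30 and 3–5 seconds indicate good distribution, which would cut your averaging time nearly a thousandfold. If the wall still responds poorly while glycerol responds well, grind again.

The evidence is limited to one species and the duration has not been optimized, so do this check before any long acquisition. Conventional spectra taken before and after grinding will help reveal structural changes.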